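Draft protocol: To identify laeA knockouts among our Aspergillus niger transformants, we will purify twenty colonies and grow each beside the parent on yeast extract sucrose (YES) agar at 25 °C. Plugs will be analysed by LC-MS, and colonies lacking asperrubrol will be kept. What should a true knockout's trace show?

Comments: This screen relies on a defect showing in one well-fed culture. A factor can appear idle when the conditions give it no necessary job. Pigment cells grown alone, for instance, can ignore an extract that amplifies a hormone signal, because the neighbours supplying that hormone are missing.

Here the medium conceals the difference, by an unknown mechanism. Expect true knockouts to retain asperrubrol, so that you would discard them. YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86, whereas Czapek yeast autolysate (CYA) agar reveals it. Revise as follows.

1. Plate the transformants and parent on CYA.
2. Incubate for seven days at 25 °C in darkness.
3. Extract three plugs per plate, and confirm that the parent makes all three compounds.
4. Keep colonies that lose them, and verify the deletion by PCR.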